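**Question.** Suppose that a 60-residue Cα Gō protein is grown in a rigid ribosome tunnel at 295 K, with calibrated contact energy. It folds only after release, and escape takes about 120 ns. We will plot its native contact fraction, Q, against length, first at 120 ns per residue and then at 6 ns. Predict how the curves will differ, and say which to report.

**Model answer.** The change speeds up the inflow to a narrow space without helping the outflow. Such an imbalance tends to concentrate whatever is inside. At 6 ns, twenty residues are added within one escape time, so the chain probably bunches up. That curve is likely to lie higher, by an unknown amount, and could be misread as folding that begins within the tunnel.

Growing too fast can thus manufacture native contacts. The wait between residues must accommodate outward diffusion as well as local folding, even when the full fold comes after release. The 120 ns curve is the better candidate, but test it against 1,200 ns, with about 40 independent trajectories apiece. Report it if mean Q matches within uncertainty at every length, and otherwise slow down and repeat.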